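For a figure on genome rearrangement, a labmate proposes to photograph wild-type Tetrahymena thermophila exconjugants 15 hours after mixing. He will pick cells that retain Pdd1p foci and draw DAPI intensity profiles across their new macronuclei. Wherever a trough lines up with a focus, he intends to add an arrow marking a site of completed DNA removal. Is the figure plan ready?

The arrows would claim too much. These heterochromatin bodies produce DAPI troughs while they still contain DNA, and they stain brightly with an anti-DNA antibody. He should add that antibody, verify that DNase treatment and antibody omission each abolish its signal, and draw the profiles through both channels. Tlr1 in situ hybridization on a 14-hour sample would provide supporting evidence. The vertical axis should show relative staining, since neither trace is an established readout of DNA concentration. He should drop the removal arrows and prepare the antibody-stained slides.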